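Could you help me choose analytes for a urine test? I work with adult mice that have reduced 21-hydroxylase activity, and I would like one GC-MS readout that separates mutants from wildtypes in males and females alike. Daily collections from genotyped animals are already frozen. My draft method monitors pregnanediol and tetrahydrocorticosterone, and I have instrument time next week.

Make your main target tetrahydroprogesterone bearing three more hydroxyls, provisionally at positions 6, 11 and 16. Mice hydroxylate their excess progesterone further than human metabolism suggests, so your draft would skip this compound.

Begin with full scans, comparing genotypes within each sex. After methyloxime-trimethylsilyl derivatization, search the calculated m/z values 683, 652 and 562, then exclude isomeric tetrahydrocortisol by retention index and overall spectrum. Evidence is limited, so verify the separation in independent animals.

Low tetrahydrocorticosterone supports the result only in females. Expect it to be undetectable in males, including healthy ones.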